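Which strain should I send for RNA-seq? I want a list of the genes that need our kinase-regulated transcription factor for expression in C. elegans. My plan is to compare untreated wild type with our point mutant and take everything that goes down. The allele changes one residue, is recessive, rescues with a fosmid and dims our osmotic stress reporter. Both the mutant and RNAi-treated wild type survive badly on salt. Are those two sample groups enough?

No, because genes that fall in this mutant may not need the factor at all. Certain factors repress until signaling makes them activators, and a substitution can lock in the repression. Such an allele may still be recessive and rescuable, and it shares poor survival with RNAi because neither animal induces its defenses. Your list could then include genes whose basal expression is fine without the protein.

Before paying for libraries, grow both strains on RNAi against the factor and on empty vector. Confirm depletion and look at the reporter. If it comes back in the mutant, that protein is actively suppressing expression, whether or not the worms still die on salt.

Either way, base the sequencing on wild type and preferably two independent nulls, each with and without salt. Genes that lose induction in the nulls depend on the factor for that response, and untreated samples alone could miss them. Include the point mutant to see whether it is more severe than the nulls.

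This warning rests on one gene, so I can't give you odds, but the RNAi check is cheap.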